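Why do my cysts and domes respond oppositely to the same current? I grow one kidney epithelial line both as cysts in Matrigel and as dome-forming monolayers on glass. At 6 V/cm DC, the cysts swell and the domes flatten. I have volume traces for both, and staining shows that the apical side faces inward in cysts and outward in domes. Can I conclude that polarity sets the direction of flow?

Best answer: No, because your domes are attached to a sheet that migrates in the field. This electrotaxis can empty a dome despite inward transport, probably through mechanical failure at the rim. Stall it and you should expect domes to swell too. The field appears to fill the lumen whichever surface faces it.

Find the LY294002 concentration that brings flat monolayers to a standstill at your 6 V/cm. Start near 25 µM, since you want partial PI3K inhibition and 50 µM can send cells backward. Remove any silicone stencils, pretreat for an hour and keep perfusing that dose. Run field and sham, both with and without inhibitor.

Then verify the stall around each dome. Choose a velocity cutoff from the shams without seeing the volumes, apply it to every group, and infer transport only from domes that pass. Compare their baseline-normalized volumes with treated shams, and list moving domes separately.

Polarity independence is still provisional, resting on one line and one drug. Plot volume change against local speed to see whether the sign flips in your hands.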